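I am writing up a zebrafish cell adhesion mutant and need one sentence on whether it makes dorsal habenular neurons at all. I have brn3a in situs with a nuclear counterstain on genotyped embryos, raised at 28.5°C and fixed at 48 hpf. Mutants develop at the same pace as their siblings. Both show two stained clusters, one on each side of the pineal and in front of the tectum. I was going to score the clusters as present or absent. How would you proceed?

Your presence-or-absence score will answer the question. Code the images to hide genotype, mark the left and right clusters in each embryo, and keep the tectal staining out of the tally. Then decode them and report positives over the total examined for each genotype, alongside representative images. If the tally matches your impression, write that dorsal habenular neurons are present in the mutant at 48 hpf.

A pair of epithalamic clusters can give false reassurance when the probe is cxcr4b and the embryos are only about 28 hours old. In that setting the pair consists mainly of pineal projection neurons, which may persist even when the habenulae never develop. You used brn3a at 48 hpf, and in the position you describe it identifies post-mitotic habenular neurons. That confusion does not apply, and you need no additional stage or probe.

Use the word "present" in your sentence, since calling the neurons normal in number would require cell counts. With that wording, the material you already have is enough.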